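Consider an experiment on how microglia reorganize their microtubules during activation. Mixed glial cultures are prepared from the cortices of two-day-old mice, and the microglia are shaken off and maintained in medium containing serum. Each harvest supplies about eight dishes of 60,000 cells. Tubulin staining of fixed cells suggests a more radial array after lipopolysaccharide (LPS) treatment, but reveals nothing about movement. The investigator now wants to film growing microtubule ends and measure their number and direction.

Choose AAV-DJ as the delivery vehicle, and schedule imaging for two days after adding it. The general reputation of microglia would suggest mRNA, or a microglia-evolved capsid followed by five to seven days of waiting. Permissiveness, however, depends on the capsid and the cells' environment. In neonatal mouse cultures with serum, this catalogue capsid gives expression in one to two days, even from a single-stranded genome. Allowing a week roughly triples the wait.

1. Obtain single-stranded AAV-DJ, also sold as AAV2/DJ, with a CBh promoter driving a plus-tip-binding peptide fused to eGFP.
2. Seed the microglia on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. Complete the work within four days of seeding.
3. Apply 5 × 10^4 vector genomes per cell. Multiply this dose by the cell number and divide by the titer to obtain the volume. At 1.5 × 10^12 genomes/mL, 60,000 cells require 2 µL.
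4. Record five-minute movies two days later. Fluorescence should be faint and even, which helps comets stand out against the cytoplasm. Faintness alone does not justify more virus.
5. For each new lot, test a third of the dose and three times the dose as well. Count fluorescent cells and adopt the lowest dose giving discrete, trackable comets.
6. Measure Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated cells. Virus alone should cause no detectable induction, although this cannot exclude subtler effects such as interferon responses.
7. Verify responsiveness with 5 µg/mL LPS. Growth should turn more outward within about an hour, and track numbers should peak near four hours.

The method rests on one laboratory's work, and results elsewhere are mixed, so run step 5 before committing a harvest. Consider mRNA or specialized capsids if it fails, or for slices, living animals, and adult, human or serum-free cultures.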